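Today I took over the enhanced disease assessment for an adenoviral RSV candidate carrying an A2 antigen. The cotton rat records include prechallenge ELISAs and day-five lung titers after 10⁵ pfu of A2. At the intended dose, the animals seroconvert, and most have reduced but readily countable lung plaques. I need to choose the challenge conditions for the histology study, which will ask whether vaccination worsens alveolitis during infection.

What I need are animals with both vaccine-induced antibodies and replicating lung virus. They become scarce when a vaccine is so potent that almost any seroconversion prevents matched lung infection. In that case extra inoculum does little except add background inflammation, and I would pair a subgroup B challenge with barely immunizing doses.

Here, however, most seropositive animals already have countable lung plaques after A2. The ordinary challenge supplies the animals I need, and changing strains would add calibration work without solving any problem.

I will keep A2 at 10⁵ pfu, use the intended dose within a routine dose range, and collect lungs on day five for titration and blinded histology. The existing records will tell me what fraction should be seropositive and infected, and I will size the groups accordingly. Controls will receive mock vaccine, prior infection or formalin-inactivated vaccine. Once I have confirmed that the last causes significantly more alveolitis than the other two, I can compare the candidate with all three. A reassuring result still cannot exclude risk in infants.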